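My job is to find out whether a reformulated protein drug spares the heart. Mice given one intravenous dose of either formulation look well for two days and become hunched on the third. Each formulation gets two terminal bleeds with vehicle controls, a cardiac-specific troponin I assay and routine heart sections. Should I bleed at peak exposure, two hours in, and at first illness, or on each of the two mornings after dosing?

The usual objection is that handling releases markers from skeletal muscle, but this assay is specific to the heart.

I am more bothered that the first schedule watches only the two ends of a process. Anything that appears and is cleared in between leaves no record. A dye meant for resident lung macrophages can turn up briefly in dendritic cells during allergen challenge, possibly through engulfment, yet look perfectly specific at the start and finish.

My unwatched middle would be the two healthy days. At two hours injury may not have begun, and by illness troponin can be normal again, probably because leakage has subsided, though the damage remains. I could call a harmful formulation safe.

So I will bleed at about 24 and 48 hours, adding 6–8 hours if I can get more mice. Labs differ on whether troponin drops after 36 hours or is still raised at 48, and I need both times to check how our drug behaves. Clean sections won't overrule a raised value, since routine histology can look normal while markers are high.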